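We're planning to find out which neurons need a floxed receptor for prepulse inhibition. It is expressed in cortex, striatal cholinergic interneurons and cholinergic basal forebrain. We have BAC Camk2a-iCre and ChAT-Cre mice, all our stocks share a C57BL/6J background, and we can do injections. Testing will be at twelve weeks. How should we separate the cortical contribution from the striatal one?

Strain differences often confound startle experiments, but your common background answers that concern.

The harder matter is that dividing a function between populations requires tools whose targets don't overlap. Drivers are labeled by their best-known targets, yet they delete for good in any cell that expresses them, however briefly, and small groups of cells escape notice.

Your two lines look complementary, but they share the striatal interneurons. A deficit in both could be read as two separate contributions when just one population is responsible.

BAC Camk2a-iCre recombines in approximately 80% of those interneurons, at least in rostral dorsal striatum, so most could survive without your receptor. Use cortical viral Cre for the cortical test. Confirm by co-labeling for the receptor and choline acetyltransferase that striatal cells retain it. ChAT-Cre can supply the cholinergic test, but it also reaches over 90% of basal forebrain cholinergic neurons, which express your gene. Before assigning a deficit in that line to striatum, either reproduce it with a deletion restricted to striatal cholinergic cells, or restore the receptor locally in those cells and see whether prepulse inhibition recovers.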